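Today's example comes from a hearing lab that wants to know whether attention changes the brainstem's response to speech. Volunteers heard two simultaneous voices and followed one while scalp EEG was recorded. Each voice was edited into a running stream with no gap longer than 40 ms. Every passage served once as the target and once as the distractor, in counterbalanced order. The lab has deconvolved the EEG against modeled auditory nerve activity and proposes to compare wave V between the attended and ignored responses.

Can they go ahead? Recall when this comparison gets into trouble. If a talker falls silent for around half a second, the cortex responds strongly to the stop and again to the restart, and attention changes those responses. Deconvolution spreads them into a slow shift across zero lag, so equal brainstem peaks can stand at unequal heights. With such material, we zero the EEG during either talker's long pauses before deconvolving.

Now look at these stimuli. The longest gap is 40 ms. There are no long pauses to evoke those responses, and so there is nothing to mask. Zeroing the tiny gaps would only discard useful data. The acoustics are matched as well, because the same passages played both roles.

The lab should therefore proceed as proposed, using the unmasked EEG. They should glance at the baselines, as with any evoked response, take each listener's maximum between 4 and 9 ms, and compare conditions. An enhanced cortical negativity near 100 ms will confirm that people attended, and a Bayes factor will help interpret a null result.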